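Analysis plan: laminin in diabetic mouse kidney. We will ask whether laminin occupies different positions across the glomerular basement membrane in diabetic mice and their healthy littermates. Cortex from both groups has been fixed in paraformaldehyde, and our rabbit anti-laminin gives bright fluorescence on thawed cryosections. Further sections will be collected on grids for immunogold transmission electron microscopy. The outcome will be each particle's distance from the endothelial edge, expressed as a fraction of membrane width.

Labeling will use three layers, with washes between them: rabbit anti-laminin, unconjugated goat anti-rabbit IgG, and gold anti-goat IgG. Gold anti-rabbit applied straight after the primary could leave too few particles for a distance profile, even on thin sections that fluoresce brightly, probably because bulky conjugates enter cross-linked matrix poorly. The unconjugated antibody may reach buried primaries and give the gold more accessible binding sites. Because support for this bridge is qualitative and limited, we will first compare particles per micrometer of membrane with two-layer and no-primary sections.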